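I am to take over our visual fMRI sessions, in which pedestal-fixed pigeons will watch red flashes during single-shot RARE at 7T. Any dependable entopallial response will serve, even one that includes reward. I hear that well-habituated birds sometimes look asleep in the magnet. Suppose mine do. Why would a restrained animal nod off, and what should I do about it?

Pigeons accustomed to the setup can shut their eyes in the dark and appear to doze. They may simply be relaxed and have nothing to engage them, but that explanation is unproven. How often it happens, and how much signal it costs, are also unsettled.

I can act without knowing the cause. My instinct would be to forbid drinking for the sake of the images, yet with this fixation and sequence a drinking pigeon's head is about as still as a resting one's, and temporal signal-to-noise is similar.

I'll film light-only runs first and stay with them if the eyes are open and responses consistent. For birds that doze, I'll obtain approval to withhold water overnight. Each 2 s flash will then come with 0.2 ml, freely available for 1 s, followed by 28 s of darkness. Separate water-only trials will let me look for the drink's own signal.

If the video confirms that their eyes now stay open, I'll adopt that schedule and describe what I measure as a response to light plus water.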